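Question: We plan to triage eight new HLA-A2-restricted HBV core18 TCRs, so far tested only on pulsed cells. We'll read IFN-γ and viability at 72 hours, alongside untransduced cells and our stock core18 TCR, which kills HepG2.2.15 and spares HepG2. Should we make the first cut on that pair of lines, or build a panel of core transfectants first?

Best answer: Judging receptors on one antigen-positive line can mislead when that line makes the protein but shows too little of the relevant epitope. For instance, TCRs against envelope S172 can miss HepG2.2.15 while recognizing other targets, possibly through low antigen and modest avidity. Losing a whole epitope that way requires a target that has never been validated for it.

Your stock TCR sees the same epitope as your candidates and responds antigen-specifically. HepG2.2.15 therefore demonstrably presents core18, and failure on it is a fair reason to drop a candidate.

Use the pair you have. Titrate from 1:1 to 1:50, counting only TCR-positive effectors. Remove candidates that fail while the stock TCR responds, along with any that attack plain HepG2, and rank the rest.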